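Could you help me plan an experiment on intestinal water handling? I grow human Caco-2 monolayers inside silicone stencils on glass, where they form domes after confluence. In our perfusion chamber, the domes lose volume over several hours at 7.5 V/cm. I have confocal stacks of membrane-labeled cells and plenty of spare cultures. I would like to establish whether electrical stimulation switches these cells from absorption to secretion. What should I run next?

Stop the monolayer from migrating, and judge transport only from domes whose surroundings you have confirmed are still. DC fields can set epithelial sheets moving, a response called electrotaxis. This probably damages dome rims, so a lumen can collapse while the field is driving water into it. More untreated runs cannot distinguish that from secretion.

1. Apply 7.5 V/cm to flat Caco-2 monolayers across a range of LY294002 doses to inhibit PI3K partially. Choose the dose giving almost no velocity along the field. For kidney cells, expect arrest near 25 µM and reversed movement near 50 µM, but find your own value.
2. Peel away the stencils, since silicone can soak up the compound. Incubate with your chosen dose for one hour beforehand, and include it in the perfusate.
3. Prepare four groups: field alone, field with drug, sham alone and sham with drug. Record one hour of baseline, four of stimulation and three of recovery.
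4. Collect 1 µm slices at least every ten minutes, keeping neighboring cells in view. Divide each lumen's volume by its baseline value.
5. Track the cells around each dome, because some patches may keep moving. Derive a cutoff from sham motion without looking at volumes, and use it in all four groups. Present domes that exceed it separately.
6. Compare stationary, stimulated domes with drug-treated shams, and graph volume change against local speed. If migration caused the shrinkage, it should turn into swelling as speed drops.
7. Check whether ouabain, bumetanide or a CFTR inhibitor reduces the swelling, which would implicate ion transport.

Consider secretion only if domes still shrink after you have excluded both movement and leaks. I expect filling, since fields appear to fill lumens whichever surface lines them. However, the dome evidence covers a single kidney line and a single inhibitor that might affect transport. Verify the direction in Caco-2, and avoid quoting a rate.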